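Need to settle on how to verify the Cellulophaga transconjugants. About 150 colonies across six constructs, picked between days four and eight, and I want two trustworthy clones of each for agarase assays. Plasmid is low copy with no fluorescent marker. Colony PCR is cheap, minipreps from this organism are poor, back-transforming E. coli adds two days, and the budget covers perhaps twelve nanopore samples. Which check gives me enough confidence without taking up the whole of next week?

Use colony PCR on restreaked clones, then spend the nanopore samples on the final twelve. Skip the minipreps.

Restreak six colonies per construct on fresh selective plates, favouring early ones, since late colonies are more often escapes. Restreaking also removes donor DNA that gives false positives. Boil a little growth in 50 µL water for ten minutes and use 1 µL of a tenfold dilution for 30 to 35 cycles. Amplify across a vector and insert junction so a native agarase gene cannot score positive. Include wild type, diluted plasmid and water controls, plus an E. coli-specific PCR such as uidA to catch surviving donor.

Freeze two positives per construct, from separate matings if possible. Amplify the whole insert and promoter with a proofreading polymerase and send those amplicons for nanopore sequencing. If the plasmids were already sequenced before mating, that is ample. Expect two to four days for the restreak and about a day of bench work, and start the assays while you await reads.

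Keep back-transformation for cases where sister clones disagree or you suspect rearrangement, as it recovers the whole plasmid for checking. Sequencing total genomic DNA is better if you suspect integration.

Maintain selection in the assay cultures and include an empty-vector strain, because many Cellulophaga digest agar on their own.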